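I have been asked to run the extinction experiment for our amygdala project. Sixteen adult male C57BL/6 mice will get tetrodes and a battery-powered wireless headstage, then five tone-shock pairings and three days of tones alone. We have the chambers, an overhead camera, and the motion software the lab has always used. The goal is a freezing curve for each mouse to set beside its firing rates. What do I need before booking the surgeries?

First I need to know whether freezing will be scorable. Even adult males may prop a headstage on the floor or wall, making rest look like freezing. Hand scoring won't separate them, because I would see the same ambiguous posture.

No safe weight is established, so I'll film a few habituated, unconditioned mice from the side for a full session, with and without the device, comparing locomotion, immobility, and propping. If it causes propping or extra stillness, I'll lighten it and repeat. Failing that, freezing comes from a separate, device-free cohort.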